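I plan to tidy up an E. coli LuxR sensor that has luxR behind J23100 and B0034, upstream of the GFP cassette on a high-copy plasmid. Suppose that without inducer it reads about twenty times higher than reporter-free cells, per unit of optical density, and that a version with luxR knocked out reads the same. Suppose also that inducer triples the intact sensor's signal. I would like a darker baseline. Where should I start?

Start with the reporter cassette. Weakening an activator's ribosome-binding site helps when the activator itself drives uninduced expression, as strongly expressed BjaR does in E. coli. Your knockout is just as bright, so this background doesn't depend on LuxR, and making less LuxR cannot remove it. The likely sources are readthrough from upstream or basal activity of the reporter promoter. Insert a strong double terminator ahead of that promoter and remeasure with and without inducer. If the background persists, move to a tighter promoter variant. Leave B0034 on luxR for this repair.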